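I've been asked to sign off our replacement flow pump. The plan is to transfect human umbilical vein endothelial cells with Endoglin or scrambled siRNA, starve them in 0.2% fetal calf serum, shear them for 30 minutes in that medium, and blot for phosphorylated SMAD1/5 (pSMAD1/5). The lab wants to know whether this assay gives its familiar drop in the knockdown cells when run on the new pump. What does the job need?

My first thought is whether one medium and one time point are enough. They wouldn't be if I had to say whether these cells need Endoglin for shear signaling in general. In 20% serum, knockdown has no detectable effect at 30 minutes, and by 24 hours it pushes pSMAD1/5 well above control. For that question I would need full medium and both harvests.

But I'm only checking that a pump reproduces a known response in starved cells. Knockdown does lower pSMAD1/5 after half an hour of flow in 0.2% serum, so this is the right condition. Adding serum would hide the very difference I'm using as my benchmark.

I should keep the serum lot, starvation period and shear stress the same as on the old pump, measure the delivered flow rate, and confirm the knockdown. Static slides will show whether flow induces the signal in the scrambled cells.

I'll run the assay as planned and sign off the pump if the flow rate is right and the usual induction and knockdown deficit both appear.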